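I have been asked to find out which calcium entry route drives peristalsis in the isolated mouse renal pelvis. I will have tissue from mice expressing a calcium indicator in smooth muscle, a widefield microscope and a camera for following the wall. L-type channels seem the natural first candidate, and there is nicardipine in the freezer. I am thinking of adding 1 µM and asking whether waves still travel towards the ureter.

On reflection, that would let the freezer choose my conclusion. In this tissue, waves largely keep their frequency and propagation in 1 µM nicardipine, so I would dismiss L-type entry. With 1 µM isradipine they become undetectable, so I would embrace it. Some of isradipine's action might come from blocking T-type channels.

I need four sets of pelvises, one each for nicardipine, isradipine, TTA-A2 and vehicle, with every pelvis compared to its own baseline. For movement, I'll climb tenfold from 1 nM to 10 µM, giving each step ten minutes before a five-minute recording. For calcium, I'll take ten baseline minutes and twenty at 1 µM. The wall camera stays on, since irregular contractions can continue without visible waves.

TTA-A2 should thin out the waves and shorten their travel. That would implicate T-type channels without identifying isradipine's target.

Only submicromolar suppression by both dihydropyridines will count as support for L-type dependence. If they split as I expect, I'll report isradipine-sensitive, nicardipine-resistant waves and leave the entry route unnamed. I'm ordering isradipine and TTA-A2 today.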